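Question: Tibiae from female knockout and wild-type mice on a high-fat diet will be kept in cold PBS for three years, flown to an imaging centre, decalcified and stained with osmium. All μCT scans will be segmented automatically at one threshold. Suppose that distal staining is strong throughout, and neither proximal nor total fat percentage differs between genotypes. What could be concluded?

Model answer: The design treats what specimens contain after years of waiting and a shipment as what they contained in life. Wherever a boundary can fail, a low reading may mean either scarcity or loss, and originally different samples may come to look alike.

In tibiae handled this way, the proximal cortex can rupture and release marrow. Storage and flight are both suspects, though neither is proven. Fat leaves the numerator while the emptied cavity remains in the denominator, so a fattier genotype could go unnoticed. Distal fat is unaffected, which makes the strong distal signal no assurance. The result therefore cannot yet show that the gene has no effect.

A blinded observer should examine uncontoured cross-sections, with contrast set for the decalcified cortex, and identify split walls with missing or escaping marrow. Ruptures should be counted by genotype, and ruptured bones compared with intact ones within each genotype, expecting lower proximal and total values but similar distal ones. Conclusions about proximal and total fat must rest on intact bones. A genotype with none yields only lower bounds.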